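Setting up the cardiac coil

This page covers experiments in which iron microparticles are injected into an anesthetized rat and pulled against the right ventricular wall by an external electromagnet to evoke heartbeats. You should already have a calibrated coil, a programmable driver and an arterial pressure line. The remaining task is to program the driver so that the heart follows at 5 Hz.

1. Apply steady current during injection and for 30–60 seconds more, to gather the particles.
2. Alternate 40 ms at double that current with 160 ms at zero. The long release apparently lets particles loosen and strike again.
3. Tolerate some washout, because holding currents and short gaps nearly abolish pacing.
4. Confirm zero current by measurement and use a low-coercivity core, since leftover field can pin particles.
5. Check capture on arterial pressure, because pulses distort the ECG and these settings are only lightly tested.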